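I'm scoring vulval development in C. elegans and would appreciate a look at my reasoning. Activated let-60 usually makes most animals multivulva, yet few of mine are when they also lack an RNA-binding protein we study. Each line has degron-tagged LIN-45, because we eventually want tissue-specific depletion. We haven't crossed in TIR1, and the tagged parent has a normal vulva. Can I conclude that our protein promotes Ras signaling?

A protein can fall to roughly a tenth of its normal level just from carrying a degron, with no TIR1 involved. Your worms might retain enough LIN-45 for a normal vulva but too little for ectopic induction, so the same tag could matter only in mutants.

Compare LIN-45 in stage-matched tagged and untagged larvae with an antibody against the native protein. Then score activated let-60 animals with and without your deletion, in both lin-45 backgrounds. Suppression by the deletion in untagged worms supports your conclusion. Suppression without the deletion implicates the tag.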